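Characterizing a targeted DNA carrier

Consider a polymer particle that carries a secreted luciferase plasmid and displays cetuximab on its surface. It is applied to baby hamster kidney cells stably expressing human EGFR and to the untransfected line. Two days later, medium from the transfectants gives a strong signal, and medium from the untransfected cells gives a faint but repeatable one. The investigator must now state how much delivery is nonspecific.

The customary answer is the untransfected signal, but this assumes those cells have no receptor the antibody recognizes. Cetuximab misses mouse EGFR yet probably binds the hamster form, which could inflate apparent background severalfold. Instead, test both lines with and without saturating free cetuximab, present from an hour before dosing onward. Subtract vehicle blanks. Each line's blocked signal estimates its nonspecific delivery, and unblocked minus blocked estimates its receptor-dependent delivery. A reproducible drop in untransfected cells points to hamster EGFR, although evidence for that route is limited and confirmation requires knockdown or knockout.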